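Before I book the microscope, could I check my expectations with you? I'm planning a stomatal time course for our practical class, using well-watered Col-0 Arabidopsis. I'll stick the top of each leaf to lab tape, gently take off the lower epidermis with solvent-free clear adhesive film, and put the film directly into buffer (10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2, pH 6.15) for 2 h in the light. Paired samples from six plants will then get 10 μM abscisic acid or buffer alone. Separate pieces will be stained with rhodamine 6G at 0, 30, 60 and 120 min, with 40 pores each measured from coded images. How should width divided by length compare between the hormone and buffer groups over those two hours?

I'm asking what separates the groups besides the hormone. Both are peeled, but damage wouldn't simply cancel, since dead guard cells can't respond and would shrink the difference. Most would have to be injured to hide closure, though. Thick-walled guard cells generally survive gentle peeling, and solvent-free film with two hours of recovery makes widespread failure unlikely.

Would drift in the buffer cancel? With only 5 mM KCl, opening may be moderate, but illuminated stomata from well-watered plants should have room to close, and time-matched controls share any drift. Staining could distort the comparison if dye exposure accumulated, but separate, briefly stained pieces avoid that. Pore length also changes little during closure, so the ratio should follow width. If the hormone stock is in ethanol, I'd match that trace in the controls.

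I expect similar ratios at time zero, then a lower width-to-length ratio with abscisic acid, probably visible by 30 minutes and clear at 60 and 120 minutes as the decline levels off. As a rough estimate, treated pores should end up a quarter to a half below the buffer controls, which should stay fairly steady. I'd book the microscope.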